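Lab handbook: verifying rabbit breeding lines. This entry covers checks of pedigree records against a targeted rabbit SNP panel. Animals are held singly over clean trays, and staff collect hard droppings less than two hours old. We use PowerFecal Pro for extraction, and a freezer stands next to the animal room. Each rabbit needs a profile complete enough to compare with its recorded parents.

1. Pilot these steps on a few rabbits, because evidence from koalas may not transfer. Compare replicate genotypes, use archived tissue if available, and settle on one shaking time and force.
2. Dispense 800 µL of CD1 into tubes wide enough for a dropping to tumble, so that buffer reaches every side.
3. **Add one fresh dropping and shake before anything is frozen.** Host cells sit on the outside, and standing in buffer does little to recover them. Freezing droppings for later shaving can cost most of the panel.
4. Lift the dropping out unbroken, which probably keeps most plant debris and inhibitors out of the extract.
5. Freeze the wash promptly at −20°C and use it within a month, as longer or warmer storage is unverified.
6. Start the kit with the liquid alone. Lyse for one hour at 65°C, vortex at maximum speed for seven minutes and finish purification. Concentrate the 100 µL eluate to 50 µL.
7. Score samples by uncalled loci divided by panel loci, since DNA concentration also counts bacteria and feed.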